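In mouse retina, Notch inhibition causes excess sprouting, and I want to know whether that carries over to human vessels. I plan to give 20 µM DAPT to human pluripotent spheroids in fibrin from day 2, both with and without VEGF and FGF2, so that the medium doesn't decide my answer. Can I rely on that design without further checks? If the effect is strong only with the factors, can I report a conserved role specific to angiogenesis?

Yes, use both media. They reveal effects that either alone hides. In at least one human line, controls form similar networks in both, but DAPT leaves rounded endothelial cells and no evident vessels with the factors. Without them, it leaves thinner, shorter vessels over a similar area. An area measurement from just one medium could make Notch look either essential or dispensable.

You still need to confirm that your own line forms networks without supplements. If it cannot, try the lowest supplementation that supports them as your second condition.

And no, a supplement-only effect does not establish specificity for angiogenesis. The factors do increase early outward sprouting, while basal networks start mainly inside the spheroids. Sprouting might need Notch more than internal assembly does, but DAPT might equally interact with strong growth factor signaling however vessels form. This design cannot separate those explanations.

Here is how to run it:

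1. Treat with 6 µM CHIR99021 on days 0–2 and then exchange all the medium. Include 5 µg/ml aprotinin except on days 2–4.
2. On days 2–12, give DAPT or vehicle in serum-free LaSR, with and without 50 ng/ml VEGF plus 20 ng/ml FGF2. Feed every three days.
3. Use at least three gels per condition, and repeat in a second differentiation.
4. Image on day 6 for early sprouting and on days 12–14 for area, branch count, branch length and diameter. Record rounded cells and sheets separately.
5. Compare DAPT with the vehicle from the same medium.

For the mouse comparison, remember that you are dosing before vessels exist, whereas retinal experiments usually perturb a network that is already growing. Missing hypersprouting would therefore not demonstrate a species difference. Keep both arms, and write your conclusion as the effect of early DAPT on human vessel formation in each medium.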